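An immunologist growing mouse marrow with the growth factor GM-CSF would naturally expect dendritic cells within a week. One kind of progenitor obliges. Another, the granulocyte-monocyte progenitor, looks barren then and peaks only after the second week, probably because it must pass through several intermediate stages.

A similar surprise awaits anyone infecting brain slices with scrapie prions. Slices that overproduce prion protein degenerate quickly, but normal slices lose neurons only many weeks after prion levels plateau. An endpoint adapted from the fast tissue shows no damage for a drug to prevent.

In both, a quick system sets the date, and an outcome still on its way is recorded as absent.

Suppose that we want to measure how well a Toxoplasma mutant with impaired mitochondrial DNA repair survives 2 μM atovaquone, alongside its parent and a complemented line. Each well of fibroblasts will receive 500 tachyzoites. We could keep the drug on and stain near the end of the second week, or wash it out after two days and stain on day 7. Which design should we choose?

Day 7 suits freely growing parasites, the counterparts of the quick progenitors and overproducing slices. Parasites under drug correspond to the slow cases, and at one week their survival would be underestimated. Washout might seem to solve this by letting them speed up, but it measures recovery after exposure and loses the comparison under sustained treatment.

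Choose the first design. A repair mutant can remain viable in continuous atovaquone although it makes no plaques by days 5–7. Let parasites invade for 4–5 hours, remove the medium and add drug for the rest of the assay. Look in spare wells on days 5 and 7 for clusters of healthy vacuoles. Fix vehicle controls on their own plates while countable, and fix the three treated lines together around day 12. That date rests on one mutant lineage, so adjust it by the spares.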